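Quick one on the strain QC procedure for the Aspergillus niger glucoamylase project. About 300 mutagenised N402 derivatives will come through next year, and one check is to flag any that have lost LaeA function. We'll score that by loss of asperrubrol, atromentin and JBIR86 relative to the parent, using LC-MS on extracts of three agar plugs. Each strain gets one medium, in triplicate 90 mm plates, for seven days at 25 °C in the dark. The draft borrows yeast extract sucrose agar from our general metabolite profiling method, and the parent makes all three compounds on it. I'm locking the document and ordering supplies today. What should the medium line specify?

A strain that has lost LaeA only gets flagged if that loss makes the compounds disappear on the plate we give it. Knowing that the parent makes all three on yeast extract sucrose agar covers half of the requirement. We haven't established that a LaeA-deficient strain stops making them there.

Starting with growth, LaeA is one input to these pathways, alongside carbon, nitrogen and developmental signals, and dependence on it can change with the medium. Yeast extract sucrose agar typically has about 15% sucrose and 2% yeast extract, and is used for profiling because it drives secondary metabolism so hard. That is useful for an inventory, but it could sustain production without LaeA. Our mutant would then pass as normal, all three replicates would agree, and nobody would look at it again.

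Czapek yeast autolysate agar has about 3% sucrose and a quarter of the yeast extract, with nitrate as an additional nitrogen source. It still supports broad metabolite production in A. niger, with less nutritional push to mask a regulatory defect. We give up our existing evidence of parental production by switching, but a missing parental peak would be obvious immediately, whereas false passes would stay hidden.

Further along, seven days at 25 °C in darkness is a sensible, matched incubation. Plugs collect both mycelium and agar, so secreted compounds aren't discarded, and three plugs from triplicate plates should average out patchiness. Extraction losses and ion suppression should be broadly similar between parent and derivatives. A mutation in one biosynthetic cluster could remove one compound, but is unlikely to remove all three. None of these calls for a change.

Specify Czapek yeast autolysate agar (CYA), keeping the other conditions. Include N402 and a known laeA deletion strain in each batch, and accept calls only when the parent makes all three compounds and the deletion loses them. Masking on yeast extract sucrose is an unproven risk, and I'm moderately confident CYA is the better order today.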